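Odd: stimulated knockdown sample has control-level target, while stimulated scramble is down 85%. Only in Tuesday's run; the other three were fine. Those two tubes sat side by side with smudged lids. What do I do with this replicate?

It is almost certainly a tube swap, given the reciprocal result, adjacent smudged lids and three clean runs. Still, don't relabel on the target values alone, because that uses the expected result to assign identity.

1. Look for independent evidence, such as a legible side label, recorded RNA concentrations that distinguish the tubes, or a construct-specific marker.
2. Go back to material from before those tubes were filled. If the smudged tubes held cDNA and the RNA is clearly labelled, redo the reverse transcription and qPCR. A matching protein lysate can confirm that the wells were treated correctly, though it won't identify the tubes.
3. If you can establish identity independently, correct the labels or use the fresh measurements, and record what happened. Check any other readouts made from those tubes too.
4. If you can't, exclude both samples for uncertain identity. For a paired analysis across all conditions, it is simplest to drop Tuesday's whole run. Keep the raw data and state the exclusion in the methods.

With three good replicates, I'd exclude it unless the check is easy, and repeat only if your planned design needs four. Should the reversal recur with secure labels, check the transfection plate map and siRNA or construct stocks.

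Next time, label both lid and side with an ethanol-resistant marker or printed labels.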